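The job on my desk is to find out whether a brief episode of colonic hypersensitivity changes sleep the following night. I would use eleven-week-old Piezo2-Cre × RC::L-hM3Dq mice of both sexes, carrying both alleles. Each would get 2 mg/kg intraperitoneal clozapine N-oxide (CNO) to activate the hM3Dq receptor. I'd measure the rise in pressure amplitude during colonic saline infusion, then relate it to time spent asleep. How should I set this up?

I would have no female sleep data, because that dose kills young adult females of this cross, although males tolerate it. Even doses just above about 0.01 mg/kg leave females laboring to breathe for hours.

I'll use Piezo2-Cre mice without the receptor allele. I'll dilute 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject the colonic muscle wall at four sites along 1 cm, 3 cm from the anus. Two months later I'll record before and after 2 mg/kg CNO, watching breathing. Postmortem, I'll confirm mCherry in the T13–L2 and L6 dorsal root ganglia and its absence from L4.

My supervisor asks, "Will that definitely give us hypersensitive females?"

No. It spares their breathing, but it detectably sensitizes only males. A modest female effect remains possible. Without a rise in pressure, unchanged sleep would tell us nothing about hypersensitivity. I'll run the pressure stage first, with males as positive controls and a test of the sex-by-treatment interaction, and commit to sleep recordings only in a sex that responds.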